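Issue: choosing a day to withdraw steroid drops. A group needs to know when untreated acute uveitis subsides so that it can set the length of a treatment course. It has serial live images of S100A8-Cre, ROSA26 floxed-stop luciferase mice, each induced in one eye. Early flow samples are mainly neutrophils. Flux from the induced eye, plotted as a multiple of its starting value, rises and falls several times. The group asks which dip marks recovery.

These curves arise from light made by every cell that has expressed Cre, along with its descendants. A region drawn over the eye also collects light from adjacent tissue, and that background is high and changes between sessions. With S100A8-Cre, even a heavily infiltrated eye may look no brighter than its partner. Skin expression could be responsible, though this is unproven. None of the dips can yet be read as recovery.

1. Plot the fellow eye and head fur from the existing images. If everything moves together, the curve is following background. To investigate, image excised globes cleared of periocular tissue. Contrast seen only after excision points to masking.
2. Repeat the time course with LysM-Cre, preferably in albino mice. This is the essential change, because arithmetic cannot recover contrast that the images lack.
3. Start with a pilot that includes sham injections. The preference for LysM-Cre rests on limited evidence from a single uveitis model.
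4. Take baseline images, and exclude mice whose ocular signal is more than two standard deviations from their genotype's mean.
5. Inject luciferin from one aliquoted batch ten minutes before each session. Dilate the pupils with phenylephrine and shield the ears and snout.
6. Average three or four exposures, beginning at three minutes each and adjusting for brightness. Expect repeats to differ by up to about a fifth.
7. Measure both eyes and the fur on top of the head. Calculate D = (induced eye flux − fellow eye flux) / fur flux for each session.
8. Accept the line if D rises above baseline and sham values and follows flow cytometry. Confirm uveitis by optical coherence tomography.
9. Base the provisional withdrawal day on when D returns to the sham range and stays there, then check for rebound in treated mice.

D is a relative myeloid signal that includes periocular inflammation. Use cytometry at the chosen day to establish that neutrophils have cleared from the eye itself.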